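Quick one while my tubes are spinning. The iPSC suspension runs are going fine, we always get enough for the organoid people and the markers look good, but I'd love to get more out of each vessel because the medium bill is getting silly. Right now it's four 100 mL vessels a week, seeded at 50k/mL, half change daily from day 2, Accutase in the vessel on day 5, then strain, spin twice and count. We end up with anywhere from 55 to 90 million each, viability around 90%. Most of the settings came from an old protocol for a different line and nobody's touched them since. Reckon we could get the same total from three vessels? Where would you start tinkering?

Three looks realistic. You'd need about 95 to 100 million each, just above your best runs. I'd start with seeding density, since 50k/mL is low. Try one vessel at 100k and one at 150k, keeping two unchanged. Denser cultures may need a bigger change on day 4, so compare cells per mL of medium used, and harvest earlier if aggregates pass about 300 µm.

Your spread could also be harvest loss, since viability misses lysed cells. Estimate the vessel's total from a well-mixed 3 mL pre-harvest sample, digested gently in a tube for the same time. Compare with counts before straining and after each spin, and look at the mesh. A big shortfall before straining, especially with stringy debris, may mean shear, so try slower stirring or dissociating outside the vessel. Without signs of lysis, retained clumps call for longer Accutase or gentle trituration, while losses in the spins may justify dropping one.

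If neither helps, count on day 1, and adjust stirring if aggregation is poor. Repeat the winner twice and check markers and organoid formation before retiring the fourth vessel.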